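A fit that is denied one adjustment makes another. The potency of an MRI contrast probe is usually taken from a single slope, which assumes that it is constant. Some peptide probes grow more potent with concentration, probably by clustering, so that slope overstates their dilute potency.

Likewise, a crystallographer may model an enzyme's metal as zinc when it is really manganese, which has fewer electrons. Refinement obliges by reporting a partly empty site. In both cases, an untested premise distorts a fitted number.

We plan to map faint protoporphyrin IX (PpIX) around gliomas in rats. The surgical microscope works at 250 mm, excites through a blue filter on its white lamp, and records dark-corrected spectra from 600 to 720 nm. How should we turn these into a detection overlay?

The tempting premise here is that the background must fall, as autofluorescence does. PpIX amplitude would then compensate, as potency and occupancy do. Lamp light leaks through the filter, survives dark correction and can outweigh autofluorescence, so some backgrounds rise. A fit that forbids this gives wider uncertainties and probably understates weak PpIX, losing the tumour's fringe.

Fit each pixel with nonnegative PpIX and photoproduct spectra plus b₀ + b₁(λ − 660)/60, leaving both background coefficients free in sign. Check the residuals in normal brain and at reflections. From each fit, calculate the 99.99% confidence half-width h of the PpIX amplitude a. Set opacity to max(0, 1 − h/a), or zero where a is zero.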